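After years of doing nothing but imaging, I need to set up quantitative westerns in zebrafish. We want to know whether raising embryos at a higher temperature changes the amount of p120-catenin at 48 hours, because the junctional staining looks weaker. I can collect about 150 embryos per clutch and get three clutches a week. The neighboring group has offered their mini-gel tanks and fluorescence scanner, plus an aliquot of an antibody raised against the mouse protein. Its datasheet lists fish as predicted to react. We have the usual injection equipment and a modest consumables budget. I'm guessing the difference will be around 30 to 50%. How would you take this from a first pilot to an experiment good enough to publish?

I'd validate the antibody first, since predicted reactivity usually just means sequence similarity. Compare the immunogen with zebrafish Ctnnd1, then blot embryo lysate beside a mouse cell lysate, expecting one or more bands around 90 to 120 kD. Inject Cas9 with three ctnnd1 guides, confirm editing, and see which bands weaken. Maternal protein may prevent complete loss, so tagged zebrafish ctnnd1 mRNA makes a useful positive control. If the antibody fails, try your staining antibody before buying another.

For samples, dechorionate pools of 25 to 30 embryos and deyolk them in cold calcium-free Ringer's, because abundant yolk proteins run near p120. Spin at 300 g, wash, and lyse in about 2 µl of SDS lysis buffer per embryo with protease inhibitors. Measure protein by BCA before adding dye and reducing agent, then heat at 95°C for five minutes.

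Start with an 8% gel, wet transfer to low-fluorescence PVDF at 100 V for 90 minutes in the cold, primary at 1:1,000 overnight, and secondary at 1:15,000. Run a twofold series from 2.5 to 40 µg and choose a load where both p120 and a total protein stain are linear. Normalize to that stain, as housekeeping proteins may shift with temperature.

Split each clutch between 28.5°C and your higher temperature at equal density. Warm embryos develop faster, so collect stage-matched controls as well as 48-hour siblings. The clutch is your replicate. Use three to estimate variability, then fix the size of the main experiment, probably six to nine clutches for a 30% change. Run siblings on the same gel, analyze log signals with a paired test, and report every clutch with the fold change and confidence interval. Allow about two months, and keep uncropped scans.

An unchanged western would still be informative, because p120 can leave junctions without being degraded, and whole embryos can hide a change in one tissue. Fix siblings from every clutch so you can measure junctional versus cytoplasmic signal too.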